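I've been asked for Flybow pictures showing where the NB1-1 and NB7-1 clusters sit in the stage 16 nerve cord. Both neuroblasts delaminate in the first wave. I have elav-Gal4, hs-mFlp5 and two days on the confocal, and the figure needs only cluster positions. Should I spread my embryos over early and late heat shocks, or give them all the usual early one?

One induction time can shortchange a population that matures unevenly, because some members aren't yet able to respond. Flybow appears to recombine in neuroblasts after they delaminate, often after their first division. A full survey therefore takes separate shocks at stages 5–8 and stage 11, and many clones lack their first-born cells.

But the lineages that get shortchanged are the late ones, and both of mine are first-wave. The early window is the right one for them. A stage 11 shock would just give me smaller fragments, and losing a first-born pair won't hide a cluster.

I'll shock everything 2.5–3.5 hours after laying, starting with 28 minutes at 37°C. After 16–18 hours at 14.5°C and 5.5 hours at 25°C, I'll image, locating the clusters against the default GFP.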